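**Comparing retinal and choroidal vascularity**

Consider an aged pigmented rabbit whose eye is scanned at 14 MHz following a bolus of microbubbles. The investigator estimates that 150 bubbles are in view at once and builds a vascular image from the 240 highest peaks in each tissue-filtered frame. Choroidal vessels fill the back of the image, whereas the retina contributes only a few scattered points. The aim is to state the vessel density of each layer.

Reporting a nearly avascular retina could mistake a software setting for degeneration. Retaining only the highest peaks can delete a dim layer even when the number retained exceeds the bubble estimate. Competition from clutter and noise is the likely, though unconfirmed, reason.

Reconstruct once more, changing only the peak limit to unlimited. Retinal vessels that become distinct from the vitreous background expose the artifact. Because false points enter too, calculate densities only after a further uncapped reconstruction in which motion correction, tissue filtering and subtraction of the vitreous intensity standard deviation precede localization and leave the vitreous nearly clear.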